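How can a measurement stay respectable when one contribution has collapsed? Picture a protein fragment holding its partner at two points. Purify it under denaturing conditions and the weaker contact can largely fail, possibly because local structure is lost. The stronger contact masks the failure. A total can be dominated by whatever best survives our simplifications.

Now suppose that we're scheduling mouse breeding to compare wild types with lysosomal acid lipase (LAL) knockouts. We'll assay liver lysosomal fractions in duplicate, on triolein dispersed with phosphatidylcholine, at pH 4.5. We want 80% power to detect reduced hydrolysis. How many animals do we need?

Again we have removed native context, this time from a surface, and whichever activity leans on it will dwindle. LAL is the fragile contact, and other acid lipases are the sturdy one. Although weakened LAL can still supply most of the wild-type rate, the genotypes may come out almost equal, perhaps because knockouts compensate, so even a huge colony could yield a false negative.

Here we repair the droplet, since the protein is undamaged. LAL needs negatively charged phospholipids. Pilot your emulsion alongside 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol, three to one by moles, plus 17 µM bis(monoacylglycero)phosphate. Take the genotype difference, Δ, and the standard deviation from that charged mixture, and only then breed about 16(SD/Δ)² + 1 mice per group.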